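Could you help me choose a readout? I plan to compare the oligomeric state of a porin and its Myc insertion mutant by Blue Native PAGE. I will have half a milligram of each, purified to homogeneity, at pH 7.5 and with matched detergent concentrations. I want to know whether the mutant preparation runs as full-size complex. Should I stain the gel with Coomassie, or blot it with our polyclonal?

Unequal detergent is the usual worry when comparing native mobilities, but yours is matched.

Your comparison does resemble a risky one, in which differently packed forms are counted through a probe that needs particular exposed sites. If those are altered or covered, a form can go unseen. On native blots, both polyclonal and anti-tag antibodies can miss a mutant porin's full complex, possibly for this reason, so a missing band there calls for both probes and a functional test.

You, however, have ample pure protein and need no antibody to pick it out. Coomassie stains large and small species without recognising any epitope. Load a few micrograms of each beside native markers, stain, and compare the band positions directly.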